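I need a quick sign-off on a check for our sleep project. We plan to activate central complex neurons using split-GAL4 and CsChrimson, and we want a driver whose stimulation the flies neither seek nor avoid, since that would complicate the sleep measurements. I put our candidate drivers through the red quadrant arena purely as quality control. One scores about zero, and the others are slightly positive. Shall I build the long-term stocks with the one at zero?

Choosing the score nearest zero could hand you the most aversive driver of the set. Flies with the effector and empty split-GAL4 hemidrivers can consistently prefer red light. Against that background, a neutral driver scores positive, and a zero means something is pushing the flies away. This offset isn't established for every stock or rig, so check before building anything.

1. Cross the stock carrying both enhancerless hemidrivers to your CsChrimson stock. A standard empty GAL4 could falsely reassure you, because it can score zero while the split control is attracted.

2. Fix the largest preference shift your sleep project can tolerate.

3. Rerun the candidates interleaved with this control, using identical rearing, retinal and illumination. Record one value of (lit − dark) / total per group.

4. Subtract the control mean from each candidate's mean. Build confidence intervals using the standard error √(s₁²/n₁ + s₂²/n₂), with each genotype's standard deviation s and group count n, adjusting for multiple candidates.

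5. Choose a driver whose whole interval falls inside your tolerance, and use a known effective line to confirm that stimulation was working.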